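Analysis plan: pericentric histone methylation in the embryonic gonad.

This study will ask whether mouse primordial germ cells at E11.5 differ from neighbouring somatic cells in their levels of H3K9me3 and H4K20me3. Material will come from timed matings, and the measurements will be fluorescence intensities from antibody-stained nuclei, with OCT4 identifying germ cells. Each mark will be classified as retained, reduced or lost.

**Basis for inference.** Classification will rest on sections given extended fixation, confirmed by nuclear spreads. Routinely fixed germ cells can appear negative despite carrying these marks. Somatic staining is unaffected and will not count as validation, and antigen retrieval will not be accepted as a substitute.

**Sections.** Tissue from embryos of 44–47 somites will spend three hours in ice-cold 4% paraformaldehyde and be cryosectioned, as paraffin gives unreliable H3K9me3 staining. Slides will be thawed, cleared of embedding medium in PBS, post-fixed for 30 minutes at 37 °C, and briefly rinsed. We have chosen 4% paraformaldehyde for this step. No heat retrieval will be applied. Blocking will take 30 minutes at room temperature in 2% BSA and 5% donkey serum in PBS. Primary antibodies against the mark and OCT4 will be applied overnight at 4 °C, followed by secondaries and DAPI.

**Fixation check.** Because support for the section protocol is sparse and qualitative, adjacent sections will receive an insufficient post-fixation of ten minutes at room temperature. Signal appearing only after the longer treatment will indicate fixation dependence.

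**Spreads.** Fresh, pooled gonadal regions will be digested with a trypsin-like enzyme for six minutes at 37 °C and washed in PBS with 5% serum. Cells will dry slowly on slides bearing 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2 before staining.

**Measurement.** Both cell types will be imaged under identical settings. We will compare mean intensities across entire nuclei and within above-background regions overlapping dense DAPI. The size of DAPI foci will not be evidence of loss, since pericentromeres are less clustered in germ cells.

**Decision rule.** “Lost” will require absence in both extended-fixation sections and spreads. Other differences will also need confirmation in spreads, and disagreements will be reported as unresolved. We anticipate modestly reduced H3K9me3 and clearly reduced but detectable H4K20me3.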